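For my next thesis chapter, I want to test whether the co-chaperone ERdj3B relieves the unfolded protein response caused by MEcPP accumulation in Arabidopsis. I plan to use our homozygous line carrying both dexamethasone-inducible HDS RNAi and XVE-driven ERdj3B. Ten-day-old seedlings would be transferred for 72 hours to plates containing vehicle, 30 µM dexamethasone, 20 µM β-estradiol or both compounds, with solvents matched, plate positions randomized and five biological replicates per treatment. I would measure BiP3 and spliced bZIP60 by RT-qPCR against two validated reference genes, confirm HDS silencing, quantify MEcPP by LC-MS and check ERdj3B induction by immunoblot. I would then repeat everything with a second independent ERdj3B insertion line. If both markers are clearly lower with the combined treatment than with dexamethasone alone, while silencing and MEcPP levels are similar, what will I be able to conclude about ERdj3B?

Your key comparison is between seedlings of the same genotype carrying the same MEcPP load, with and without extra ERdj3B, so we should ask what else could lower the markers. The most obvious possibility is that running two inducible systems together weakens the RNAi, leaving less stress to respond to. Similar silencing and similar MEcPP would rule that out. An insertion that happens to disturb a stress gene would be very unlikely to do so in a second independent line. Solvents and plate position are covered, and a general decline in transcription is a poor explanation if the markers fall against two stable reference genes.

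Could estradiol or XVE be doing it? Nothing in the design would tell you. Every seedling induced to make ERdj3B also spends three days in 20 µM estradiol with an active foreign transcription factor, and a lipophilic steroid could plausibly affect signalling at the ER membrane. The estradiol-only plates cannot settle this, because unstressed markers are already low and something that blocks their induction could look harmless there. Your second insertion line would reproduce the same artefact, with silencing, MEcPP and the immunoblot all looking as intended.

You could therefore conclude only that estradiol treatment lowers the markers in these lines without lowering MEcPP. To attribute that to ERdj3B, include the parental HDS RNAi line in the first experiment, or preferably that line carrying XVE alone, and give it dexamethasone with and without estradiol. Compare the drops on a log scale, testing the interaction between genotype and estradiol. Similar drops would give no evidence of an ERdj3B effect. A clearly larger drop in both ERdj3B lines would support the claim that the extra protein dampens this response.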